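A blank culture plate tempts one to call a kidney stone sterile. But brief hand grinding leaves coarse pieces, which probably keep their few microbes locked inside. Beating the stone to a slurry with beads can recover organisms that grinding misses.

Biochemists meet a related trap when a reagent only partly disables a membrane transporter. If its target faces the cell interior, the membrane may be limiting delivery, and adding enough detergent reveals the full effect. In both cases, restricted passage masquerades as a fact about biology.

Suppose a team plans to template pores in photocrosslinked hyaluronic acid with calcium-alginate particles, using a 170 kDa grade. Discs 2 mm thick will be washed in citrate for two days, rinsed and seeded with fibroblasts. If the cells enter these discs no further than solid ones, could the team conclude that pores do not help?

That conclusion assumes a successful journey through a barrier. Like microbes in a stone, the alginate must get out, and like the transporter reagent, it may achieve little of that in the time allowed. Pores still occupied by polymer could make a useful architecture look worthless.

In crosslinked gelatin methacryloyl, citrate can dissolve such alginate without removing it, probably because the mesh detains long chains. The evidence is mixed between labs, and for hyaluronic acid this remains a suspicion.

Smashing the barrier would ruin a scaffold, so the alginate must change instead. Three days of stirring at 80 °C and 20 mg/mL gives about 16 kDa, which can leave 1 mm gelatin-based discs within 48 hours. The team should dialyze and dry this material, then compare fluorescently labeled short and long alginate in its own discs, confirming that the centers clear before interpreting cell entry.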